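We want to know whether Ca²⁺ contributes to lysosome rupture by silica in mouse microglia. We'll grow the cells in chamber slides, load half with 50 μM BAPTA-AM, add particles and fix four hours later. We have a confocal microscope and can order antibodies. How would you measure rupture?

Most damage stains rely on the living cell to deliver a protein, and you are perturbing that whole cell. Signal can then shift without the event changing. Yeast pheromone, for example, brightens reporters even of genes it doesn't induce, for reasons still unknown. For you, the risk is that chelation prevents delivery and makes ruptured lysosomes look sound.

At human macrophage phagosomes, galectin-8 recruitment can depend on local Ca²⁺, and BAPTA-AM blocks it despite persistent damage, while galectin-3 still binds. I'd suspect that in microglia, though it needs checking. Co-stain both, with and without silica in each arm. Use galectin-3 to compare damage and score galectin-8 separately; losing galectin-8 alone would point to failed recruitment. Since galectin-3 favours big lesions, confirm any apparent protection by preloaded dextran release.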